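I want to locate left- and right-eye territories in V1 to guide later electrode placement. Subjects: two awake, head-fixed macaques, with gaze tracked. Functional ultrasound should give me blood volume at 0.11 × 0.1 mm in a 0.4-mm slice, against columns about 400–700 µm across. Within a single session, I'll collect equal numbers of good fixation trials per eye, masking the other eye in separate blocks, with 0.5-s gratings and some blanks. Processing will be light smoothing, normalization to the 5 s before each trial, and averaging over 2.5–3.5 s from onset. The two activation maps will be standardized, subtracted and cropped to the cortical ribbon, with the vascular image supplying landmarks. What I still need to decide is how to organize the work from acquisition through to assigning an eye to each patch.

My subtraction will contain everything that differs between the two sets of blocks, so I need to ask what changes besides the eye. Time is the obvious candidate, because arousal and probe coupling drift. Normalizing to each trial's baseline removes slow changes in signal level, and standardizing removes overall response gain. Movement would not cancel, since a shift of a couple of pixels could leave paired positive and negative edges along vessels. With head fixation, alternating blocks and registration to the vascular image, I expect that residue to be small and recognizable.

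Gaze could also differ between eyes, shifting the activated region. With accepted fixation and a grating extending well beyond the imaged representation, that would mainly affect the response's edges. It would hardly produce repeated half-millimetre bands throughout its interior.

Would the shared vascular response swamp the columns? It will reduce contrast, but much of it subtracts out, and I have roughly four to seven pixels per column. The 0.4-mm slice will blur stripes lying obliquely to it, so I expect some ambiguous stretches among readable bands.

I would therefore go ahead. I'd choose a plane perpendicular to the cortex, calibrate gaze for each eye, and alternate short, counterbalanced blocks with identical gratings and blanks in each, changing the mask without disturbing the probe. I'd reject fixation breaks and motion, register the frames, smooth well below column width, and normalize and average as planned. Then I'd standardize both maps over the same responsive V1 region, subtract right from left, and crop. Positive bands are left-eye preferring and negative bands right-eye preferring, provided they keep their sign across independent sets of blocks and exceed same-eye differences. I'd leave near-zero pixels and large vessels unassigned, and target band centres in the middle layers, referenced to the vascular landmarks.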